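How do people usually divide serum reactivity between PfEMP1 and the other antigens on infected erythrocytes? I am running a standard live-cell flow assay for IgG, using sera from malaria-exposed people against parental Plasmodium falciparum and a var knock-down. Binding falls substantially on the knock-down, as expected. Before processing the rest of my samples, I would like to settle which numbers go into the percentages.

First remove the remaining PfEMP1 from your knock-down with low-dose trypsin, or substitute a matched SBP1 knockout. Silencing seems to be incomplete, so using untreated knock-down cells typically costs the PfEMP1 estimate some 10–20 percentage points.

Treat intact, stage-matched trophozoite-infected cells from each line with 10 µg/mL TPCK-treated trypsin for 15 minutes at 37 °C, keeping PBS-only partners. Add inhibitor, wash, and stain everything together at a 1:10 serum dilution. Selectivity comes from the concentration: RIFINs are reported to tolerate this amount, although 1 mg/mL cleaves them too.

Correct for uninfected cells and naive sera. For each reactive sample, divide the trypsinized knock-down signal by the mock parental signal. That ratio is the pooled non-PfEMP1 share, and one minus it is the PfEMP1 share. Show the untreated calculation too, as a conservative estimate.

The residual protein has been inferred rather than seen, and evidence that digestion matches a knockout is sparse. Titrate 0, 5 and 10 µg/mL to find a floor, and verify RIFIN and STEVOR survival by Western blot. Trypsin-resistant PfEMP1 variants cannot be corrected this way.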